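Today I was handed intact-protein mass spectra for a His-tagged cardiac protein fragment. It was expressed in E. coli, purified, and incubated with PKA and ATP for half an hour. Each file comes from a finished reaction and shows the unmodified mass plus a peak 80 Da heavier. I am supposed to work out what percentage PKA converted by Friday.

Calling the whole heavier peak product would credit PKA with any phosphate the bacteria attached. Mass cannot tell me when it arrived. That can happen without a kinase domain, though how often is unclear, so I need the untouched stock's spectrum.

If it shows a phosphatase-sensitive +80 Da peak, I will treat the batch with untagged phosphatase, repurify on nickel resin to remove that enzyme, and repeat the reaction. Either way, I will calculate phosphorylated/total signal and report the final fraction minus the measured time-zero fraction.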